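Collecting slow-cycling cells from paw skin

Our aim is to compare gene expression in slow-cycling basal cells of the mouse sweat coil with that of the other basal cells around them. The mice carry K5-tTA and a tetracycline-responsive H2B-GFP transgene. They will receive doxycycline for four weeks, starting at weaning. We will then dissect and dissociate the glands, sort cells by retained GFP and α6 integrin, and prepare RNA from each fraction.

Adult K15-CrePR induction labels myoepithelial as well as luminal cells, and its specificity needs checking locally because labs' results differ. These mice use K5-tTA and histone dilution, so that concern does not apply.

1. Set the GFP gates with unchased and GFP-negative mice, which define full signal and background.
2. Exclude dead cells and doublets, since both contaminate sorted fractions.
3. Gate on high α6 integrin to enrich for basal cells, then collect GFP-bright and GFP-dim fractions, because division dilutes the label.

Proceed with the sort and RNA preparation as planned.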